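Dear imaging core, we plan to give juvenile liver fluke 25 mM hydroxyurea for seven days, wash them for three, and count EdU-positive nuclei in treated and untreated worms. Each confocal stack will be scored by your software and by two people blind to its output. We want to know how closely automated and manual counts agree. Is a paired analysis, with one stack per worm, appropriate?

Scorer bias is the usual concern, and your blinding deals with it.

Your schedule resembles an arrest-and-release experiment, in which prolonged exposure may injure the cells expected to restart. Indeed, after this regimen flukes resume growing while labelled nuclei remain scarce. A neoblast transcript should stay low too, so anyone requiring it to rebound would first need a dose shown to permit recovery.

That misleads only when the conclusion assumes that proliferation has returned. Yours compares two counts of the same image. Whether the missing cells are dead or paused, the software and the scorers see identical nuclei.

Go ahead with the treatment and paired analysis as planned. Treat each worm as one observation, plot the automated-minus-manual difference against the mean count, and report the bias and limits of agreement.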